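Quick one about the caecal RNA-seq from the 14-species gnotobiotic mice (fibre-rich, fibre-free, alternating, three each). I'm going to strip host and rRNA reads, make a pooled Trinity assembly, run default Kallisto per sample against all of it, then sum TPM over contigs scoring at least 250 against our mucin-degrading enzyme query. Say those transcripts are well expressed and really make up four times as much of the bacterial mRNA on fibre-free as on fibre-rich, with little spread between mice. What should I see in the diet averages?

Kallisto uses k-mers to find which contigs each read is compatible with, then shares out ambiguous reads statistically. TPM corrects those counts for length and expresses each contig as a fraction of the quantified transcripts. With host and rRNA removed and the whole pooled assembly as the reference, your sum approximates the mucin-degrading share of bacterial mRNA.

Could skipping full alignment distort that? Ambiguity mostly arises between near-identical contigs, such as redundant Trinity variants or close homologues. Those will generally pass your query together, so moving reads among them barely changes the sum. To erase a fourfold difference, a large fraction of reads would have to be misassigned into or out of the whole set, which is implausible for well-expressed transcripts that are represented in the assembly.

You should therefore see a fibre-free average roughly four times the fibre-rich one, with the three mice in each group clustered closely and the groups clearly separated. The alternating average can't be predicted from that ratio, and will probably depend on what those mice ate just before sampling.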